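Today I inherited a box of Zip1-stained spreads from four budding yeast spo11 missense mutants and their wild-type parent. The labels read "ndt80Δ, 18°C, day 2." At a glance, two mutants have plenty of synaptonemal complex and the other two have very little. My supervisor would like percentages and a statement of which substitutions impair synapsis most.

A quick count could label two severe alleles as mild. Long ndt80 arrest lets certain weak mutants synapse in most nuclei while leaving others almost unchanged, so these slides show only what is possible with extra time.

For the ranking, I will sporulate NDT80 versions at 18°C, locate each strain's prophase peak by time course, and spread cells then. Red1 staining will match the stages. Among at least 100 Red1-positive nuclei per strain, I will report the fraction with two or more Zip1 lines, searching extra spreads if necessary.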